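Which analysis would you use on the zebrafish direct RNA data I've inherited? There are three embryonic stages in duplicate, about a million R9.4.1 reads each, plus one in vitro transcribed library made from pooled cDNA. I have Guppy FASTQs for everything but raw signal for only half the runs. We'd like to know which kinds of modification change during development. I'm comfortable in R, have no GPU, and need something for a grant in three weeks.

I'd compare basecalling errors with JACUSA2, which covers all your samples, needs no GPU and has an R companion, JACUSA2helper. It finds changing sites, though modification types will be inferences.

1. In week one, confirm that Guppy versions and models match, since differences can mimic biology. Align to one transcript per gene with minimap2 (-ax map-ont -k14 --MD), keeping primary alignments.
2. Compare each stage with the IVT library position by position, requiring about 30 reads per sample. Expect only abundant transcripts to qualify. Mask known SNPs, as zebrafish are highly polymorphic.
3. In week two, test candidates across stages with a beta-binomial model. Start with 5% FDR and a ten-point change in both replicates, then merge adjacent hits.
4. Label DRACH-associated errors as m6A-like, U-to-C as pseudouridine-like and A-to-G as possible editing. Base these labels on the sites that most exceed their IVT rate, because pooled mismatches can rise most at U, the most error-prone base, even when the modification is on C. Screen for editing directly against the genome, because cDNA copies inosine as G and your IVT inherits it.
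5. In week three, plot each class by stage, using only sites covered throughout so that maternal transcript clearance doesn't drive the trend.

ELIGOS2 is a good alternative where IVT coverage is thin, since it supplies a background error model. If the raw signal spans two stages, xPore can corroborate your best transcripts on a CPU. For the grant, show overlap with published zebrafish m6A maps and propose LC-MS to establish identities.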